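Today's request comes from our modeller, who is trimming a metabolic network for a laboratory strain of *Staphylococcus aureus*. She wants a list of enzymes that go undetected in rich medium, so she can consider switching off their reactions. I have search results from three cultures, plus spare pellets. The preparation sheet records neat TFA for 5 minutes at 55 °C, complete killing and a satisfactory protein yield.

Her list depends on what our extraction lets us see. In this species, brief TFA can miss something like two thirds of the peptides accessible by bead-beating, even with good killing and yield. I could be inviting her to delete working pathways.

Before exporting anything, I'll split one spare pellet into triplicates for each method, at 2 OD units apiece. The mechanical set goes into 500 µL of 2% SDS for 10 minutes at 95 °C, then onto 0.1 mm silica for three 45-second beatings at 6.5 m/s, with 90-second breaks. Centrifugation, SP3 cleanup and digestion follow.

I'll inject equal peptide amounts under one acquisition method and disable match-between-runs so that gaps remain visible. Fully cleaved peptides, precision and the share of coding genes with two-peptide support will decide. The deficit is poorly characterised across strains, so I need our own answer.

If beating reaches deeper, I'll redo all three cultures that way. Even then, I'll tell her that an undetected enzyme may be present, since single runs often cover only a third to a half of genes.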